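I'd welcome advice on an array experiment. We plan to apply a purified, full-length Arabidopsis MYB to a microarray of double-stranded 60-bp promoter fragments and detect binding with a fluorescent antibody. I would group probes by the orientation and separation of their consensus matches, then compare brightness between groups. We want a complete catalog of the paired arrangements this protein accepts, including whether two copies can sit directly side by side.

Use that grouping for well-separated copies, but check adjacent ones another way. In vitro, AtMYB2 dimers facing outward 0–1 bp apart can prefer wholly different bases in one half, which hides them from consensus counts in DAP-seq. Most related MYBs lack those exact sites, but any equivalent on your array would be filed among the single-site probes.

The main job is to learn the paired site independently. Put your protein through high-throughput SELEX on 101-bp random inserts, and build full-length matrices from enriched seeds plus their single-mismatch neighbors. Allow several per arrangement, with neither half required to look like the monomer.

Scan bright probes and their shuffles, beginning at p = 0.00001, and take the ratio of hits. If a matrix has an unusual half, replace its informative bases and scan again. Matches should fall severalfold, and little change means the ordinary half may be carrying the signal. Confirm pairing with a gel-shift titration of intact, mutated-half and single-site probes.

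Leave tight arrangements without signal open in the catalog until this work is done.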